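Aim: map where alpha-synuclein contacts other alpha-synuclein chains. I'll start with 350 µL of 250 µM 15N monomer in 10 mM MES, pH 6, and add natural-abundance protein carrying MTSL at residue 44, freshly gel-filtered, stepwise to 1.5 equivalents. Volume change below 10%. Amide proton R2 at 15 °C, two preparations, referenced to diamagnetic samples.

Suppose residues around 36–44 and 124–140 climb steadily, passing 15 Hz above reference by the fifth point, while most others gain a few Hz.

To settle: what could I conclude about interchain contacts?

The label reaches roughly 0.35 mM, and random collisions will add relaxation that grows with concentration. At that level, however, the background should be a few Hz at most and spread broadly along the chain, much as seen for most residues. It cannot explain two discrete stretches exceeding 15 Hz. Because the label and 15N are on different molecules, the excess is interchain.

The region around residue 44 therefore preferentially approaches residues 36–44 and the acidic 124–140 tail of other chains, giving both head-to-head and head-to-tail contacts. The steady climb without saturation fits weak, transient association, although it supplies no binding constant. Report both regions as preferred contacts in this buffer.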